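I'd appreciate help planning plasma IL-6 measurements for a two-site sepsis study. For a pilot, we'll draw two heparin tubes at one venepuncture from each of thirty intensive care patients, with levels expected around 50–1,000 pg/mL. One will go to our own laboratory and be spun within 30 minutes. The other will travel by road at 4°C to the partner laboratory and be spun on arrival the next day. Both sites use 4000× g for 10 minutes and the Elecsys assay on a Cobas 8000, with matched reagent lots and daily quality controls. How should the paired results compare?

The main difference between the tubes is that one spends about a day as whole blood, so the question is whether the cells add or remove much IL-6 in that time.

Leukocytes can keep making IL-6 after collection, particularly in heparinized blood containing microbial products. That is a real consideration for samples left warm for hours. However, it requires transcription, translation and secretion, all of which are strongly suppressed at 4°C. Your patients also start at 50–1,000 pg/mL, so a few pg/mL released while the tube cools would barely register.

Losses should be small too. Cold slows receptor-mediated uptake and proteolysis, and IL-6 itself is stable enough to withstand a day of refrigeration. Its short half-life in patients reflects clearance by the body, which stops once the blood is drawn. Provided the tube is chilled promptly and does not freeze against a cold pack, neither production nor loss should shift the result appreciably.

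That leaves ordinary measurement variation. A single venepuncture removes differences in sampling time, while matched centrifugation, analysers and reagent lots remove most differences between laboratories. Your expected concentrations also lie comfortably within the assay's range. Each analyser will contribute a few percent of imprecision, and there may be a small calibration offset between them. Because these errors scale with concentration, compare the pairs as ratios, using a Bland–Altman plot of log-transformed values. Thirty pairs should give a useful estimate of the average bias.

The paired results should agree closely, with a slope near one and little systematic difference. As a rough estimate, expect most pairs to fall within 10–15% of each other, which is small beside the twentyfold range across your patients.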